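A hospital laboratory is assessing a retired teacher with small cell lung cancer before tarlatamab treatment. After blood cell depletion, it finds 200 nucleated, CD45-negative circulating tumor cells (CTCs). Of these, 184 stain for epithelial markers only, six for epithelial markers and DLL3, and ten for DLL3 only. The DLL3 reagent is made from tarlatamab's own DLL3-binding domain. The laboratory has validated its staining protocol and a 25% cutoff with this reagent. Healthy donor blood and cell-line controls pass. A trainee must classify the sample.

The usual approach is to take the stained fraction as the fraction carrying the drug's target, which can fail when the stain and the drug bind different parts of the protein.

**Question 1. Does that weakness affect this sample?**

It does not. The concern arises with antibodies to DLL3's cytoplasmic tail. Altered splicing can apparently remove their epitope while preserving the extracellular site used by tarlatamab, although the evidence is limited. Cell-line controls would still pass. A negative result of that kind is reported as "cytoplasmic epitope not detected" until extracellular staining and transcript sequencing are done.

Here the reagent uses the drug's own binding domain, so it already tests the site that matters. A variant with a different tail that still displayed that site would stain. The ordinary reading holds, and those extra tests are unnecessary.

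**Question 2. How should the trainee calculate the score?**

First, use the healthy donor blood to define background, and call only signal above it positive. Second, count all CTCs, including DLL3-only cells that lack leukocyte markers, because requiring epithelial staining can discard most of the positive cells. The total is 184 + 6 + 10 = 200. Third, add up the DLL3-positive cells, giving 6 + 10 = 16. Fourth, divide 16 by 200 to obtain 8%. Finally, compare this with the 25% cutoff validated for the reagent. The sample is DLL3-low.

**Question 3. What should the treating physician be told?**

The report should say, "Tarlatamab's binding site was detected on 8% of sampled CTCs (16 of 200), which is classified as DLL3-low." Such a score makes benefit less likely on average, though its predictive value is not firmly established. The assay cannot see expression beneath its detection limit or tumor deposits that contributed no cells to the sample. The result should therefore inform the treatment decision without being the sole reason to withhold the drug.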